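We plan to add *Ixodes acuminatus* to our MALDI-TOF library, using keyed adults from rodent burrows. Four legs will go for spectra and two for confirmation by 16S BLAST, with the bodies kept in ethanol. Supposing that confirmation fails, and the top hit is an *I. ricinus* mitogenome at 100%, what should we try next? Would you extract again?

You would have two identifications in conflict, yours and a depositor's, and would be retesting only your side. When a standard is misnamed, repeating a sound measurement just returns the same wrong name. You could end up discarding good specimens, or filing their spectra under *I. ricinus* and misleading every later user.

Neither a full-length record nor a perfect score guarantees the species. Mitogenome JN248424.2 bears the name *I. ricinus*, but matches *I. acuminatus* across the 16S region. Check your blanks, then align your amplicon with the hit and several independently identified sequences of both species, using vouchers to fill any gap. If the tree puts the hit apart from other *I. ricinus*, exclude it pending verification. Next sequence COI, which draws on different records, allowing for the proposed synonym *I. redikorzevi*. Enter the spectra once morphology and both markers agree.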